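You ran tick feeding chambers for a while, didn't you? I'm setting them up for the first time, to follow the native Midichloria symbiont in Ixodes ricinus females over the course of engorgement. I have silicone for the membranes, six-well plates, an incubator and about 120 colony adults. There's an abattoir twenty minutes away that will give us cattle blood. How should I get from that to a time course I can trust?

I haven't run chambers myself, but I'd follow Kröber and Guerin's method and pilot it with ten females, since attachment is the usual bottleneck. First test a few others for Midichloria, which can decline in laboratory colonies.

Spread silicone, softened with silicone oil, into lens paper to give membranes about 70 to 120 µm thick. Cure them, glue them to tubes that fit the wells, and leak-test. Add cattle hair and hair extract, then five to ten females with about as many males, because full engorgement requires mating. Keep the blood at 37°C and humidity above 80%. If attachment is poor after 48 hours, try thinner membranes, or warm the plates in a water bath so the ticks have a temperature gradient.

Collect blood weekly, as cleanly as possible, from cattle without recent antibiotic or acaricide treatment. Defibrinate it immediately by stirring, add 2 g/L glucose and refrigerate. Use about 3 mL per well with fresh 1 mM ATP, changing it every 12 hours and rinsing the membrane with sterile saline. Omit the usual antibiotics if the pilot allows, since they could alter your readout. If contamination wins, use gentamicin at 5 µg/mL, which enters cells poorly, and keep an untreated comparison. Nystatin helps with fungi.

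If half your adults are female, expect only 25 to 35 usable fed ticks. I'd sample six to eight individuals each at unfed, day 2, day 5 and detachment, spreading every stage across chambers and two runs. Time from attachment, and weigh each tick, since feeding rates vary widely.

Dissect the ovaries, where Midichloria is concentrated, and run qPCR for its gyrB and a single-copy tick gene such as calreticulin, with standard curves, extraction blanks and blood-only controls. Report copies per ovary as well as the ratio, because ovarian growth changes the denominator. Whole ticks are simpler for total load, but the blood can inhibit PCR, so check a dilution series.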